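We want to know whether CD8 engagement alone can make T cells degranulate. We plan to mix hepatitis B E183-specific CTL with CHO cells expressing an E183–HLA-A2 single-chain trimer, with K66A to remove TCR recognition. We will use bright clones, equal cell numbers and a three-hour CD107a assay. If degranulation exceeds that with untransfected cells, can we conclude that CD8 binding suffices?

Your conclusion would rest on one altered residue removing a function entirely. Small changes often leave some activity, which a sensitive readout can display as a large effect. In mycobacteria, mutating a protein's export motif can stop its release into the medium while leaving its signal in surface extracts intact. The reason is unresolved, but that too is a presumed negative that isn't one.

Here the leftover function would be TCR recognition, probably magnified by abundant ligand and very sensitive T cells. You would credit CD8 with a response that still runs through the TCR.

So no, you couldn't. Although K66A disrupts many A2-restricted TCRs, it can leave E183-specific CTL responding, as can several other helix substitutions. It also lowers surface expression of at least one other trimer, despite the tethered peptide. Use V152E, numbered from the start of the mature heavy chain, which silences an E183-specific line and an unrelated Gag-specific TCR. Sort high-expressing clones matched to wild type, and test whether CD107a, IFN-γ and TNF all fall to the untransfected background, as expected if CD8 binding alone is not enough. Then confirm that CD8 still works: a nonstimulatory trimer carrying V152E should enhance the response to a little wild-type agonist on the same cell.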